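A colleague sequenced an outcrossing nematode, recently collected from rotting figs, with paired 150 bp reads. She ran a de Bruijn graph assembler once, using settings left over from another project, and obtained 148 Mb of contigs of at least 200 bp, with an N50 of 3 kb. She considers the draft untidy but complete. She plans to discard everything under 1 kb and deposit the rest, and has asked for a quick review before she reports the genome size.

The telling detail is an N50 of 3 kb in an animal that was never inbred. At around 1% heterozygosity or more, such a broken assembly can be about half again too long, probably because alleles become separate contigs, while still lacking real sequence. Her filter would conceal the surplus and recover nothing.

She should first estimate haploid size and heterozygosity from the raw reads' k-mer spectrum. Next she should map the reads to the unfiltered draft, remove duplicates, call variants, and divide SNP count by assembly length. Expected depth is roughly the mapped bases divided by the k-mer genome size. If length is too high while depth and heterozygosity are too low, the draft is expanded, since reads settle on their own allele and no longer disagree. Regions with unusually high depth and heterozygosity suggest collapsed copies.

She should also reassemble with neighboring settings, because changing the k-mer step by one can decide whether an assembly shatters. The run to deposit is contiguous, matches the k-mer estimates, and loses little length between 200 bp and 1 kb cutoffs.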